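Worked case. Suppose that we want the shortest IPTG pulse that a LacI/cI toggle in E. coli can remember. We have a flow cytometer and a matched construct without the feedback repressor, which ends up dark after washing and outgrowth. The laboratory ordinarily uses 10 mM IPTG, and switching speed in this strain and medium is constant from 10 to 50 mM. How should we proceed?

Lingering reporter is the obvious worry, but the matched construct shows that fluorescence clears unless feedback sustains it.

More relevant is whether one habitual input can reveal a system's limit. An input that leaves room for a faster response makes a capable system seem slow. In a toggle, a dose adequate for continuous induction can need hours to do what five times as much does in about 30 minutes.

That error requires extra inducer to accelerate switching, and here 10 mM already lies on the plateau. Keep that dose and vary time alone, trying 15, 30 and 60 minutes and a duration known to work. Wash twice, grow for several doublings and score individual cells. Refine around the shortest adequate pulse, and report it with concentration, switched fraction and time since washout.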